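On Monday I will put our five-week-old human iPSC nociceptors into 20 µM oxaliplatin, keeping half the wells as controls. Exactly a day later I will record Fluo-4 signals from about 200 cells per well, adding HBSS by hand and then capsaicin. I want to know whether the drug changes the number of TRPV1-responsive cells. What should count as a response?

Most people would start with the HBSS mean + 3 SD. After your treatment, however, HBSS alone can evoke real calcium transients, which raise that bar and mask any capsaicin responses below it.

You could cap the bar at a preset value between control-well noise and clear capsaicin signals, reporting HBSS responders separately. That is workable, though how much it recovers isn't settled. Since you haven't recorded yet, I would remove the transients instead: 3 µM tetrodotoxin abolishes them and spares TRPV1 responses. Include it in both groups' imaging solutions, then apply mean + 3 SD.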